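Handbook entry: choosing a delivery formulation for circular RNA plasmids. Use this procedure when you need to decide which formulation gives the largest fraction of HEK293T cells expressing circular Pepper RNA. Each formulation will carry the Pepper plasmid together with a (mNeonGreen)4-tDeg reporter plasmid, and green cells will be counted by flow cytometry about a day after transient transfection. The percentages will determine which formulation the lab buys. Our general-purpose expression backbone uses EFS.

1. **Drive the reporter from UbC.** Replace miniCMV in Addgene #129402 with UbC using MluI/HindIII. This step has the greatest effect on the result. In transiently transfected HEK293T cells, the EFS-driven reporter is bright without Pepper and activates only about twofold. A cell that received reporter alone would look green and could be counted as expressing the RNA. UbC gives a nearly dark background and roughly tenfold activation, so green fluorescence is a much better guide to Pepper expression.

2. **Seed 24-well plates 24 h ahead.** Use one cell suspension throughout, so that differences in density do not favor a formulation.

3. **Transfect each formulation with and without circular Pepper (Addgene #129405), in triplicate.** Use 500 ng per plasmid, with 1.5 µL Lipofectamine 3000 in Opti-MEM as the reference formulation. Each candidate needs its own no-Pepper wells, because formulations deliver different amounts of reporter. Include untransfected wells to show autofluorescence.

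4. **Change the medium after 5 h and incubate for another 24 h.** Matching the timing gives every sample equal time to express both plasmids.

5. **Trypsinize, wash and resuspend in cold PBS.** Read the FITC channel (525/40) at fixed settings, so that wells can be compared directly.

6. **Calculate activation.** Divide mean fluorescence with Pepper by mean fluorescence without it. This shows how much of the signal depends on the RNA.

7. **Set each positive gate from the matching no-Pepper wells.** Use the same rule throughout, such as their 99th percentile. A gate drawn on untransfected cells would count any residual reporter fluorescence as RNA. Careful gating does not replace step 1, since a bright control pushes the gate up and hides real positives.

8. **Choose the formulation.** Average the percentage above the gate across triplicates, and buy the formulation with the highest Pepper-positive percentage using the UbC reporter.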